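When a thawed stock of a mavirus-like virophage fails to multiply, one might blame the cells or the giant virus that it depends on. Yet these small viruses reportedly lose infectivity when frozen as free particles, by an unknown mechanism. More generally, what leaves a freezer may differ functionally from what entered it.

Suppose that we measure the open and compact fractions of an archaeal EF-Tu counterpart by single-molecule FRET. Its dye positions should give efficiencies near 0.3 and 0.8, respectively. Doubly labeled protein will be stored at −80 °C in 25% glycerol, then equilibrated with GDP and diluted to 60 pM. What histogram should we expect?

The prediction describes native protein, but the measurement uses stored protein, and freezing can change function invisibly. The labeled factor occupies the virophage's position, although it could yield a plausible result where the virophage yields none.

Labeled bacterial EF-Tu sometimes develops a population at 0.9–1 after thawing, even when flash-frozen in 25% glycerol. Nobody knows why. If its archaeal relative does likewise, which is only a suspicion, expect some aliquots to exaggerate the compact fraction. Virophages can be archived inside host cells, but our remedy is scheduling.

1. Label shortly before measuring, and hold the working portion dark on ice.
2. Establish the GDP histogram with never-frozen replicates.
3. Test each thawed backup with GDP, since one good tube doesn't validate another.
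4. Relabel if the fraction above 0.9 increases beyond fresh variation. Deleting those bursts would also delete real compact molecules.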